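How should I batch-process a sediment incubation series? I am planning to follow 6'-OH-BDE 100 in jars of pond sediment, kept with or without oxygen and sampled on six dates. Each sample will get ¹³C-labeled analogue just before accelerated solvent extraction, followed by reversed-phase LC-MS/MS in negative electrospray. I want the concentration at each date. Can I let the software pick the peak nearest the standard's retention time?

Set it to integrate two peaks. In sediment analyzed this way, both native 6'-OH-BDE 100 and its label give a second peak just ahead of the parent, and accelerated solvent extraction enhances it. That comes from practical experience in a single lab, without a matched extraction comparison. Your jars go through the same measurement as field samples, so picking only the nearest peak would discard signal associated with both analyte and label.

Find the pair in each injection's ¹³C trace, because matrix shifts retention and the label essentially coelutes with the native compound. Add the two native areas, add the two labeled areas, and divide the first total by the second. Build the calibration the same way.

Monitor a confirmation transition too. If a late sample shows only the earlier native peak, mark it tentative, since an unrelated isomer can share that retention time and those transitions.

Summing still leaves relative recovery at around half. Extract a spiked sediment with each date's jars, and report its recovery alongside that date's two-peak concentrations.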